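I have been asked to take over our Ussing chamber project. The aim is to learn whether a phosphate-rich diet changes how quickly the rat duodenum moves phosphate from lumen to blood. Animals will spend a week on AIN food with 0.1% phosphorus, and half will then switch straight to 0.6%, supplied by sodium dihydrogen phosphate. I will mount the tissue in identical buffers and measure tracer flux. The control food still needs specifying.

Most people would put NaCl in the control food to balance sodium and leave it there. That would miss the acid that comes with the dihydrogen salt. Identical chamber buffers don't help, since the tissues will already have experienced different diets.

This matters because an abrupt switch to such food can raise phosphate uptake in rats, perhaps through its acidity. The duodenum can show that rise too. Jejunal vesicles don't show it when all diets are at pH 7.2, but I can't assume the same of intact duodenum. Findings also vary among labs, so I need an answer from our own chambers.

First, I'll make three diets from one batch of base. These will be the low-phosphorus control, the planned 0.6% food, and a 0.6% version containing 18.9 g K2HPO4 and 8.1 g NaH2PO4 per kilogram. That last diet is the essential addition, as it lets me raise phosphate while holding food pH near 7.2.

Second, I'll total the sodium and potassium from the salts and allow for both in the formulations, since the blend brings in potassium that the original supplement doesn't.

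Third, I'll stir equal weights of each food into equal volumes of water and read the pH after the same interval. The blend must agree with the control, and I'll adjust the salt proportions at constant phosphorus if it doesn't.

Fourth, assuming the planned food does read more acidic, I'll feed small groups all three diets in parallel. The switch, feeding hours and tissue collection will follow one timetable, and I'll mount the same stretch of duodenum from every rat.

Finally, I'll compare each supplemented group with the control. The two may well behave alike. If flux rises on the matched diet, I can credit phosphate. If it rises only on the original food, I'll describe an effect of the NaH2PO4 diet. I'm ordering three diets and booking the chambers for a pilot.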